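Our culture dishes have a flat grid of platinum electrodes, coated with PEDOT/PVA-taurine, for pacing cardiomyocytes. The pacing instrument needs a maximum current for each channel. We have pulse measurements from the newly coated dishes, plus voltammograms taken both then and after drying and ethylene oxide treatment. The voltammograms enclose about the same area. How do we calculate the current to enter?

Start from what each measurement counts. Voltammetry collects charge over seconds, whereas pacing draws only on charge available within a short phase of width t. Approximating that fast response by a capacitance C gives a voltage excursion of I × t / C. If C falls, less current reaches the same voltage boundary, even though the slow sweep may look unchanged.

Drying followed by ethylene oxide is likely to reduce this coating's pulse performance, so your original ceiling may be too high. The evidence is slim and supplies no general multiplier, which leaves direct measurement.

Fully rehydrate the sterilised, aerated dishes in buffered saline. Apply balanced biphasic pulses at your pacing width, and calculate:

Polarisation = final cathodic voltage − immediate access voltage.

Find the current at which this reaches −0.6 V against Ag/AgCl. Then:

Charge injection limit = that current × t / geometric area.

Adopt this as your baseline, set the instrument below that current and confirm polarisation in culture. To check the loss yourself, compare each dish's average before and after processing at matching phase widths.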